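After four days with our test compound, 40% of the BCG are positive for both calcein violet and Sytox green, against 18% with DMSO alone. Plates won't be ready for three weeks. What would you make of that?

I'd read it as a promising sign of envelope damage, but not yet as killing. Calcein violet reports esterase activity and dye retention, while Sytox green reports permeability, so a cell with both is probably injured and may either die or recover. However, 18% is high for a control. Healthy, growing M. tuberculosis reads about 90% or more calcein-only, even when fixed after staining. I'd expect similar of BCG, but confirm that with a young culture and rule out three things first.

One is clumping. A live bacillus stuck to a dead one registers as a double-positive event, so a compound that increases aggregation could produce your whole result. Check whether these events have higher scatter and pulse width, and whether the difference survives a tight singlet gate. Microscopy will show whether both colours really occupy one cell. If they are clumps, use 0.05% Tween 80 or tyloxapol and let large aggregates settle before sampling.

Another is spillover or a Sytox gate set too low, especially if the population is a smear extending from the live cells. Live cells carry some Sytox background, so draw that boundary around the whole live cluster in a young, dual-stained, untreated sample. Check single-stained and heat-killed controls, plus unstained treated cells in case the compound fluoresces.

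The third is the control culture itself. Ageing cultures drift into the double-positive gate even while colony counts stay high, so make sure yours hasn't overgrown by day four. Also compare DMSO with no solvent, keeping it at or below 0.5%.

Your existing files can also tell you more. A fall in calcein-only cells with a rise in Sytox-only cells supports killing, whereas an unchanged Sytox-only fraction fits early injury or increased permeability. Cell wall inhibitors can give this pattern, though it doesn't establish a mechanism.

While the plates grow, I'd run three independent cultures at about 1, 4 and 10 times the MIC, sampling on days 0, 2, 4 and 7, with age-matched DMSO controls, isoniazid and rifampicin for comparison. Add counting beads, because percentages hide both lysis and growth. For an earlier indication of survival, wash out the compound on day four and follow regrowth in fresh broth over seven to ten days. Keep your current plates for six weeks, as injured BCG can form colonies late.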